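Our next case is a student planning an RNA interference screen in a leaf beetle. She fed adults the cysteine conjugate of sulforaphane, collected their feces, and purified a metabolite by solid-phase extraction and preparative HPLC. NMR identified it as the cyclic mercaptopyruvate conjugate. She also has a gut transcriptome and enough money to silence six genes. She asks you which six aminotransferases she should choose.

Before you rank any genes, ask whether she has the right family. Her compound has a 4-amino analogue that still carries the cysteine nitrogen and turns into her hydroxy product spontaneously during purification. The nitrogen may have left at her bench.

So send her back for fresh feces, including some from beetles given no conjugate, and have her run LC-MS before any cleanup. In negative mode, her product is at m/z 296.009. She should look for an earlier reversed-phase peak at 295.025, then see whether it shrinks as the other grows during purification.

Next, she feeds conjugate made with [¹³C₃,¹⁵N]cysteine. If the earlier peak gains four daltons while her product gains three, the precursor kept its nitrogen. Both now sit at nominal 299, so she needs those retention times.

Retained nitrogen puts enzymes such as L-amino acid oxidases first, and she should test tissue extracts for oxygen and keto acid dependence before ordering primers. Remember that this chemistry is known from one beetle and one isothiocyanate, with no enzyme identified. Transamination could run alongside it.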